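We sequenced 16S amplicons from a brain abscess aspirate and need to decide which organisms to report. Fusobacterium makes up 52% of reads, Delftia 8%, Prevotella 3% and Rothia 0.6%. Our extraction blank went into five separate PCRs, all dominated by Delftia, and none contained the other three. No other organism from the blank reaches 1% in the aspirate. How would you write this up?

Ordinarily people delete the blank's taxa and report the remainder, but contaminants near one copy per PCR enter tubes randomly and can miss every blank. Because Delftia dominates all your blank replicates, use its 8% in the aspirate as the reference. Accept Fusobacterium, which exceeds it. Omit everything under one fifth of it, or 1.6%, including Rothia. Prevotella falls between and is absent from the blanks, so call it likely. For a low-load aspirate without such a consistent reference, you would need replicate PCRs, trusting only recurring taxa that controls cannot explain.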